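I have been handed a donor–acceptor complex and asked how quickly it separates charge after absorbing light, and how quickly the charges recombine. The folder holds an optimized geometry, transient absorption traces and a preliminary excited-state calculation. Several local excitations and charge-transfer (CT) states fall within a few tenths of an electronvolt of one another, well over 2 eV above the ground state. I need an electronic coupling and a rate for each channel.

A hasty answer could make recombination couplings 30 to 100 times too large, and their rates three to four orders of magnitude too fast. Separation couplings would probably be within threefold, either way.

My temptation is to pair the distant ground state with each CT state using two-state fragment charge difference:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is the donor-minus-acceptor charge matrix. But mixing with neighboring states can contaminate Δq₁₂, and the gap ΔE multiplies that error. This is probably why distance gives no protection. Even a fairly pure CT state can be affected, so I need to treat the states together.

1. I will recompute the excitations with an optimally tuned range-separated functional.
2. I will build the full Δq matrix over the ground state and all low-lying local and CT states, bright ones included. Keeping the ground state in this set matters most.
3. I will diagonalize it and sort the eigenvectors into neutral (eigenvalues near 0) and CT (near ±2) blocks.
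4. I will transform the adiabatic Hamiltonian into that basis and rediagonalize within each block. The elements between blocks are my couplings.
5. I will add higher states until these settle, watching recombination especially.
6. I will take driving forces from relaxed geometries with state-specific solvation, since linear response can leave CT energies too high.
7. I will combine Marcus–Levich–Jortner rates for every channel with internal conversion in a kinetic model, provided coupling is weak and the states are localized.

The error sizes rest on thin evidence and other labs' results are mixed, so I cannot simply divide by a correction factor. I will compare both treatments here, expecting agreement if neither state mixes appreciably with others. Then I will check against the traces, remembering that a match is indirect support because inverted-region rates are very sensitive to driving force and reorganization energy.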